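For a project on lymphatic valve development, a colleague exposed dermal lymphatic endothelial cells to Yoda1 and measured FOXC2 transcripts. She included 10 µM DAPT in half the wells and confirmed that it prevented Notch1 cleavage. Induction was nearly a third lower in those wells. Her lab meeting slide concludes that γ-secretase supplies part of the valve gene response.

The conclusion is premature. DAPT can diminish calcium influx after Yoda1 by a similar fraction, and blocked cleavage does not exclude that explanation. The effect is uncertain in lymphatic cells, so she should record fura-2 responses with matching doses and timing, subtract baselines and agonist-free controls, and compare areas with and without DAPT. She should also try 5 µM GI254023X to inhibit ADAM10, verifying that cleavage falls while influx holds. Reduced FOXC2 induction would then support the pathway. Meanwhile, the slide should say that lower calcium entry could explain her result.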